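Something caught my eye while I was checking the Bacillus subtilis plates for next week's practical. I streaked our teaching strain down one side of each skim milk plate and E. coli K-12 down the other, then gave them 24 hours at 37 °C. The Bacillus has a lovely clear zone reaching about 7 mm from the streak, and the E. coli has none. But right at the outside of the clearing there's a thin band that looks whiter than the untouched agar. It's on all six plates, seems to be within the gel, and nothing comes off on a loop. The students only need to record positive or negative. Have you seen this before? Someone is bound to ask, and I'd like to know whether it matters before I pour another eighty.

That band is a familiar effect on milk agar and does no harm, so go ahead and pour the other eighty.

It is almost certainly partly digested casein. At the leading edge of the diffusing protease, there has been just enough digestion to destabilise the casein micelles, which clump in the presence of calcium and scatter more light. Much the same thing happens when rennet curdles milk. Closer to the streak, digestion has continued to small soluble peptides, so the agar clears. That explains why the band sits within the gel and nothing comes off on your loop.

Keep the same recipe and incubation, and tell the students to score any clearing around the growth as positive. For whoever asks, you could say, "The enzyme curdles the milk before it dissolves it, and the white line is where it has only just arrived."

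If you'd like a demonstration, mark the band on the base of one plate and incubate it for several more hours or overnight. It should move outwards, with its old position turning clear. If the class won't read their own plates the next day, refrigerate them after 24 hours, since the Bacillus zone can eventually spread under the E. coli and make it look positive.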